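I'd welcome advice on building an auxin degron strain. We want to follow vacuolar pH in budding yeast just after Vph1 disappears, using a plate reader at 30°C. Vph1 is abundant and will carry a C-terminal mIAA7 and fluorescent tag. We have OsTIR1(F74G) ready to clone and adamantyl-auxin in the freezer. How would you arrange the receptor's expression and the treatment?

The undecided part is how hard to drive a step, and with a lot of material to process, people tend to choose the hardest setting. But strong drive can promote arrangements that do no useful work. Materials chemists see this when they force light-reactive peptides into a gel and get less polymerisation than in a free-flowing solution, probably because the packing is wrong.

Your equivalent would be flooding the cell with receptor. One plausible, unproven account is that Vph1 and the ubiquitin ligase then each acquire their own receptor and meet less often. Residual pump could keep the vacuole acidic, while loss before treatment could distort your baseline.

Integrate OsTIR1(F74G) under the moderate ADH1 promoter. The very strong TDH3 promoter buys nothing, and can increase both basal degradation and the amount left after auxin. Give growing cells 0.5 µM adamantyl-auxin, and expect about 90% of Vph1 to go within 30 minutes and over 95% within 60. Check its fluorescence at 0, 15, 30 and 60 minutes against untagged and receptor-free controls, and start recording pH as soon as you add the auxin.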